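Dear colleague,

Someone imaging RNA in embryos would naturally assume that either end of a guide RNA can hold the dye. Yet dye on the end that the Cas13 protein grips can abolish labelling, probably by spoiling folding or recognition, while the other end serves well.

Similarly, a light-driven pump can lose its current when a small tag is joined directly to its C-terminus, perhaps through obstruction or failed delivery to the cell surface. Whether a label is tolerated depends on what it sits beside.

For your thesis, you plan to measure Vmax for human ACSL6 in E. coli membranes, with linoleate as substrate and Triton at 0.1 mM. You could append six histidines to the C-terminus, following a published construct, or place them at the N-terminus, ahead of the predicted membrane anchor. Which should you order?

Order the second. ACSL6's counterpart to the gripped end is its C-terminal domain, which must fold down onto the rest to form the catalytic site. A short tag there can cost about nine-tenths of the activity seen with an N-terminal tag, probably by impeding that motion. Whereas the guide and pump can fail outright, your enzyme would keep working, and you might publish an underestimate.

Encode the histidines, a short linker and the whole protein, anchor included, followed immediately by a stop. The literature is divided, and N-terminal tags aren't proven harmless, so check against separately expressed untagged enzyme, quantified with the same anti-ACSL antibody. Include the published construct before relying on its numbers.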